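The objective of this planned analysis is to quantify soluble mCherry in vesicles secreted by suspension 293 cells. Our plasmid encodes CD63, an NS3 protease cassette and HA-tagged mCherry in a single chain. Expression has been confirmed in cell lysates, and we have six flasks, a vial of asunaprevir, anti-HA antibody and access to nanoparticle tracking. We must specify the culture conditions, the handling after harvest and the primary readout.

Production flasks will receive no asunaprevir, because cutting appears slow enough to let some mCherry reach vesicles before it detaches. Inhibiting first and washing later would leave it nearly all anchored, with no useful gain from up to three days of warming. One control will receive 3 µM drug to locate uncut protein. We will harvest at 48 hours, isolate cold and blot directly. Our readout is free mCherry per particle, accompanied by free / (free + fusion). Since the precedent is limited to Cre, that control also tests our choice.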